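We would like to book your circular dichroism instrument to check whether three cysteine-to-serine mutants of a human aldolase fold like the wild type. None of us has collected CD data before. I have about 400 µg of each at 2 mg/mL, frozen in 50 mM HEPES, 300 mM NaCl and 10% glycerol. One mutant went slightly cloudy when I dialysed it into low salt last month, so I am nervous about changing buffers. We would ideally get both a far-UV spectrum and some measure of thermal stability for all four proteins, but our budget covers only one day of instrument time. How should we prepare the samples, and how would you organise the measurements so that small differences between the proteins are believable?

I would skip dialysis and dilute each protein tenfold into 10 mM sodium phosphate, 100 mM sodium sulfate, pH 7.5. Sulfate maintains the ionic strength while absorbing far less than chloride. At 0.2 mg/mL in a 1 mm cell, the remaining HEPES and salt should let you reach about 200 nm, enough to compare folds. Each 300 µL sample uses 60 µg.

1. Beforehand, test the dilution on your troublesome mutant. Leave it for a few hours, spin it and check that the protein stays in solution. If it does not, use undiluted stocks in a 0.1 mm cell for all four spectra.
2. On the day, spin the thawed stocks for ten minutes and measure each dilution's A280. Concentration errors are the commonest source of false differences. Prepare the blank by diluting storage buffer identically.
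3. Scan two independent dilutions per protein at 20 °C, from 260 to 195 nm, using 50 nm/min, a 1 nm bandwidth and three accumulations. Discard data where the detector voltage exceeds its limit, typically about 600 V. Allow two and a half hours.
4. Melt one sample of each in a stoppered cell, following 222 nm from 25 to 75 °C at 1 °C/min. Run wild type first and last to measure repeatability. Allow five to six hours, including cooling and cleaning.
5. Convert the spectra to mean residue ellipticity and overlay them. If they superimpose after scaling, suspect concentration before structure.

Aldolase generally unfolds irreversibly, so report apparent melting temperatures and keep the concentration and heating rate identical. I would be cautious about amplitude differences below 5% or shifts below 1 to 2 °C.

If time runs short, prioritise the spectra and run triplicate dye-based melts in a qPCR machine, which needs only a few micrograms per well. Save some protein for an activity assay too, since CD can miss local changes.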